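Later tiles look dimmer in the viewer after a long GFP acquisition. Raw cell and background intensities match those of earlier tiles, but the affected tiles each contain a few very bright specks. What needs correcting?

Only the display scaling needs correcting. The viewer is almost certainly autoscaling each tile to its brightest pixels, so a few specks raise the white point and make everything else look darker. Matching raw cell and background values show that the GFP has held up, and there is no need to reacquire or apply bleach correction.

Turn off automatic contrast and apply one minimum, maximum and gamma to every tile. Take the limits from a clean, representative tile, with black just below background and white just above the brightest real cells, and let the specks saturate. In Fiji, use Set in the Brightness/Contrast window and propagate to the other open images. Avoid Apply, which rewrites pixel values. An early and a late tile should now look alike. If they don't, check whether the stitcher or preview export normalised each tile, and regenerate it from the raw files with that option off.

For quantification, exclude the specks with one size, shape and intensity rule across the dataset, since they can skew means and automatic thresholds. Specks at fixed camera coordinates are hot pixels, which a dark frame will identify. Others are probably debris or precipitate, so filter the medium and cover the chamber before the next long run.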